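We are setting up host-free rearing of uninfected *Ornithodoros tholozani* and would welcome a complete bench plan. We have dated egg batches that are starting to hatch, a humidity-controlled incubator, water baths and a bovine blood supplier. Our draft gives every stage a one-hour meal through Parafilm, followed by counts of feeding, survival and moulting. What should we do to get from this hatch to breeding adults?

Make one major change: feed the larvae by immersing them in blood overnight. They appear too small to attach through a membrane, so your draft could halt the colony at its first meal.

1. Keep the hatchlings in darkness at 25°C and 80% relative humidity until they are 14–32 days old.
2. Order heparinized bovine blood, confirm by PCR that it is negative for *Borrelia*, and use it within a week of collection.
3. Dispense 100 µL into each of a few 1.5 mL conical microcentrifuge tubes, and put five larvae into the liquid in each.
4. Incubate overnight in a 35°C water bath. Record the duration, as the best one is not known.
5. Take off the blood, give three washes in phosphate-buffered saline, and dry the larvae on tissue.
6. Transfer each engorged larva to a separate tube with two lid holes, covered from inside with breathable tape. Return it to the incubator to moult.
7. Give unfed larvae another opportunity seven days later.
8. Divide the numbers engorged and dead by all larvae exposed, and the number moulted by those engorged. Increase the batch size once you have first-stage nymphs.
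9. Move to Parafilm for nymphs and adults. Coat the side facing the ticks with lipids extracted from acaricide-free dog hair in 2:1 chloroform and methanol, evaporating all solvent in a fume hood. Stay with one hair donor, since a change might slow development.
10. Feed five ticks of one stage over 1.5 mL of blood at 37°C for an hour. For first-stage nymphs, prick the film with a 23-gauge needle so that they touch the blood.

Allow roughly eight months to a year and a half per generation. These conditions work but may not be optimal. Younger larvae, bigger groups and briefer immersions are unvalidated, so check any such change in a few tubes alongside the standard ones. Whether immersion alters later behaviour is unknown.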